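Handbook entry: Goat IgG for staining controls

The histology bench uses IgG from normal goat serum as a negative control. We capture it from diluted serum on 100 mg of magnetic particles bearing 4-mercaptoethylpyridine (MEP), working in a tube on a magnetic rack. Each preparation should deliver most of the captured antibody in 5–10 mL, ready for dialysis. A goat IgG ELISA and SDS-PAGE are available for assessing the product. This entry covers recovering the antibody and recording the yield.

1. **Bind and wash in 50 mM Tris-HCl, pH 8, with no added salt.** Moderate salt can weaken binding. Do not rinse with water, which may remove antibody more readily than albumin. Save samples of the feed, unbound liquid and washes, and record their volumes.

2. **Resuspend in 5 mL of 0.5 M acetate, pH 4, and mix for ten minutes.** This choice matters most. At the resulting 20 mg/mL, the 50 mM buffer used for columns can leave over four fifths of the antibody behind, and extra acidity is unlikely to rescue it. Prepare roughly 0.08 M sodium acetate plus 0.42 M acetic acid, then adjust the pH. Disperse all clumps so that the buffer reaches every particle.

3. **For a new loading, first test 0.05–1 M acetate on aliquots at the working particle concentration.** Adopt the lowest strength that meets the yield target, because purity falls as strength rises. At 1 M, elution may add no purification, and the product may precipitate after freezing and thawing.

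4. **Keep the full elution volume.** Tripling the particle concentration can lower release from about three quarters to about half. Estimate the released fraction as f = 1/(1 + Kc), with c in mg/mL. Start with K = 0.017 mL/mg for 0.5 M acetate, and fit your own value for each buffer.

5. **Collect the liquid on the magnet and repeat if dilution is acceptable.** A second 5 mL should bring total release to around nine tenths.

6. **Record release as eluted IgG/(feed IgG − unbound IgG − wash IgG).** Use ELISA amounts and inspect albumin on a gel. Total protein increasingly exaggerates recovery in stronger buffers.

These expectations rest on rabbit antibody and one non-porous adsorbent, and other laboratories report mixed outcomes. Verify them for goat serum through step 3 before committing a full batch.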